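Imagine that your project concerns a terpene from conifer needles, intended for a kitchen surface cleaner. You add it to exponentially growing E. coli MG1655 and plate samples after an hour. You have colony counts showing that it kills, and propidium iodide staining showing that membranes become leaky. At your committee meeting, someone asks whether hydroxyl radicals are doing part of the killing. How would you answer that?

Measure the radical signal in the very cultures you try to rescue with an iron chelator, and then check your answer without oxygen.

Here is why. We expect 2,2′-dipyridyl to tie up iron and stop hydroxyl radicals forming, so failed rescue tempts us to rule them out. But combine it with a membrane-active compound and you can get more signal, more broken DNA and fewer survivors. That can happen even when it is harmless alone and protects against a different stress.

So grow at least three independent cultures and split each six ways: solvent or terpene, with 0, 250 or 500 µM dipyridyl. Count colony-forming units, or CFU, in all six. Run all six through the cytometer with and without hydroxyphenyl fluorescein, a useful though imperfectly specific radical probe. Within each chelator dose, your log reduction is log10(CFU without terpene / CFU with terpene).

Now look at the signal first. Did it fall along with killing? Radicals may contribute. Did it return to baseline while killing continued? They are probably not required. Did it hold steady or rise? Then the test is inconclusive, because you never showed suppression. Greater killing points to an interaction with the chelator, and unchanged killing could conceivably hide benefit offset by harm. With unchanged counts alone, report that suppression was not verified and the question is unresolved.

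Next, whether or not you saw protection, compare counts and fluorescence aerobically and anaerobically, without chelator. Grow the anaerobic starters without oxygen, purge the medium, and confirm that an obligate aerobe fails to grow. If the terpene kills just as well, it does not need reactive oxygen, though that may still play a part in air.

Results vary between compounds and laboratories. Dipyridyl can protect against eugenol, for example, and we don't know how common the reversal is. Your six tubes are how you check your terpene.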